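A tool earns the label "specific" in a limited survey, and may respond to things that the survey omitted.

The mouse line Ucp1-CreERT2, for example, deletes genes in brown fat and looks clean in tests of several major organs. A broad search with a fluorescent reporter also shows activity in a few cells of the choroid plexus, a small brain structure that is seldom sampled.

Similarly, the kidney line γGT-Cre can leave a limb bone untouched while deleting genes in the spine. Testing one bone does not clear the skeleton, and vertebral defects attributed to the kidney may actually arise locally.

**Exercise**

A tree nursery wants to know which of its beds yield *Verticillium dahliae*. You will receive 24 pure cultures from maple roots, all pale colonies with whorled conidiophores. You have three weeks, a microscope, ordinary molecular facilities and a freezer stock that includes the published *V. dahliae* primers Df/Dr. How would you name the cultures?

**Solution**

The shortcut is to accept the primers' advertised range. But roots may hold fungi outside their validation panel, just as a mouse holds tissues that nobody dissected. Any that amplify could get a bed wrongly condemned. How often this happens with maple isolates needs checking. As with the reporter search, use a method that can reveal unexpected answers.

Df/Dr can yield its 490 bp product from the similar-looking *Gibellulopsis nigrescens*, and also from *V. isaacii* and *V. longisporum* A1/D1, by an unknown mechanism. A band plus morphology is therefore presumptive. Sequence every culture's ITS with ITS1/ITS4, align it with authenticated references for all ten *Verticillium* species and *G. nigrescens*, and build a bootstrapped tree. Accept cultures that cluster with *V. dahliae* and lack the 310 bp A1f/A1r band given by a *V. longisporum* control.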